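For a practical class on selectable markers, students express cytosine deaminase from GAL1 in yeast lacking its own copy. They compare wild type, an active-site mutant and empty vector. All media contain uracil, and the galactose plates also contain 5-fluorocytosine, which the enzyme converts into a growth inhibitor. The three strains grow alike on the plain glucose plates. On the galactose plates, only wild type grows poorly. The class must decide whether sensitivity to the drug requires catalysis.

**1. What would a rushed answer get wrong?**

It might credit the mutant's growth to lost catalysis without checking that the protein is made. It might also reject glucose as a loading control merely because GAL1 leaks. That concern applies when traces of a potent enzyme attack targets already in the cell. Wild type can then suffer on glucose, while induction lets even a weakly active mutant halt growth, leaving glucose as the informative plate.

**2. Does that concern apply to these plates?**

It does not. This enzyme inhibits growth by converting 5-fluorocytosine, and the glucose plates contain none. Leaked enzyme has no drug to act on, so glucose is a valid loading control. The mutant also grows on galactose, which shows that induction has not erased the contrast. The ordinary comparison is appropriate.

**3. How should the class carry out and score the test?**

First, grow fresh, independent transformants of each strain in selective glucose medium without the drug. Bring the cultures to an OD600 of 1.0 and dilute them in fivefold steps.

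Next, place 4 µL spots on both kinds of selective plate. Include a galactose plate without the drug to check that overexpression alone is tolerated. Keep the plates at 30°C for three to five days.

Then confirm even loading on glucose, and compare wild type with mutant on galactose containing the drug, using the vector as the reference. Count the steps, k, between spots of similar density. The growth difference is approximately 5^k, so two steps would mean about 25-fold.

Finally, induce briefly without the drug and compare protein levels by blot. If the mutant is present in similar amounts and grows like the vector, the class can conclude that the result supports a need for catalysis in drug sensitivity.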